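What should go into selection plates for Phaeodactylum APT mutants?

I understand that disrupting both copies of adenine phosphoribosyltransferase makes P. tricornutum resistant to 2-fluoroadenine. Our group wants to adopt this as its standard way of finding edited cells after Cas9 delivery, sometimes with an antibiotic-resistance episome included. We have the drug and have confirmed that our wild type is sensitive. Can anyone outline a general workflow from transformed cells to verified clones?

Use half-salinity L1 agar with two additions: 10 µM 2-fluoroadenine (1.53 mg/L) and 5 µg/ml adenine (37 µM, weighed as the free base).

Adenine is the ingredient you would be tempted to skip, and skipping it loses a substantial share of your recoverable knockouts. On paper it looks useless, as the mutants have lost the salvage enzyme and make purines de novo. It also looks risky, being toxic to wild type and a possible competitor of the drug. Despite all this, it improves recovery without spoiling selection. How it does so is an open question.

The workflow has five stages.

1. Hold the cells in nonselective medium after delivery. Start with two days, which lets the old APT protein dwindle before it can activate the drug.
2. Put the full transformation onto the supplemented plates. Vary the density until you know what gives isolated colonies on a clean background.
3. If you send a portion to separate antibiotic plates without 2-fluoroadenine to select the episome, lower the adenine there. Many of those transformants retain APT and can be harmed, so 1 µg/ml is a workable compromise.
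4. Expect to wait two weeks or more, and purify colonies by restreaking.
5. Determine the genotype of both alleles. Any intended insertion needs its own confirmation, since resistance shows only loss of function.

Before making this your standard, measure the benefit yourself, because it rests on limited evidence and the amounts and timing have not been optimised. Plate equal halves of one transformation on the drug with and without adenine, then calculate (colonies × fraction confirmed edited) / cells plated for each. A control lacking guide should leave both media clear. Assess general viability on unsupplemented medium.

This advice is specific to APT selection in Phaeodactylum. It should not be extended to routine wild-type culture, or assumed to hold for other markers or organisms.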